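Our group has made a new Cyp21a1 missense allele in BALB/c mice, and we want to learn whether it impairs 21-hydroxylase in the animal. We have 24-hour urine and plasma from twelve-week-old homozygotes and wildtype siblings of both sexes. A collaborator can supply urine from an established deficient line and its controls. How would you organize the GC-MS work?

Most people would begin with pregnanediol or 11-oxo-pregnanediol for precursor buildup, and tetrahydrocorticosterone for lost product. The precursor logic starts correctly, because adult mouse adrenals have no CYP17A1 and accumulate progesterone. However, mice hydroxylate steroids extensively, notably at position 6. Those simpler metabolites have not been shown to fail, but an assay restricted to them cannot see the demonstrated marker.

That marker is tetrahydroprogesterone carrying three additional hydroxyls, and it works in both sexes. The proposed positions, 6, 11 and 16, remain tentative. I would proceed in this order.

First, prepare methyloxime-trimethylsilyl derivatives of your collaborator's samples and record full scans. Compare males with males and females with females, retaining peaks that human libraries cannot name.

Second, find a peak enriched in mutants that fits C21H34O5. With one ketone and four hydroxyls, its derivative should weigh 366 + 29 + (4 × 72) = 683 and yield fragments at m/z 652 and 562. These are predictions to confirm on your instrument.

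Third, review its complete spectrum and retention index, since tetrahydrocortisol is an isomer. Take your quantifier and qualifier from that spectrum. In the absence of an authentic standard, report a tentative identification with semiquantitative concentrations.

Fourth, repeat the full-scan comparison in your own line. The marker's support comes from one C57BL/6 line at 20 weeks, and your strain, age and allele all differ. A missing peak alone would not prove your variant harmless.

Fifth, consult tetrahydrocorticosterone only in females, where a decrease supports deficiency. Expect it to be undetectable in males whatever their genotype, so do not read its absence as enzyme loss.

Last, set a cutoff for each sex and test it in further genotyped litters. Check that high urinary values go with high plasma progesterone before concluding that the allele impairs the enzyme.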